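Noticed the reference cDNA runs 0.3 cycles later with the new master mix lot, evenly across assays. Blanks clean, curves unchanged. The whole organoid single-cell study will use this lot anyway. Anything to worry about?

No, that's fine. An even shift of 0.3 cycles is ordinary variation between lots, and with clean blanks and unchanged curves there's no sign of a problem. Since the whole study will use this lot, the offset applies to every cell and drops out of your comparisons.

Note the lot number, take the new reference Ct as your baseline and keep running that cDNA on each chip. Set aside enough of the lot to finish, including a few repeats, and go ahead.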